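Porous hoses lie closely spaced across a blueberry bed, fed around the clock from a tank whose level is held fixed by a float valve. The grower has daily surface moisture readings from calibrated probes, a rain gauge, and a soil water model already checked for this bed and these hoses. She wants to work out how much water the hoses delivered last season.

A hasty constant-rate fit can overstate pulsed irrigation by about half. If pulses leave soil wetter by Δθ at equal volume, and S is the moisture gained per unit of irrigation, matching the readings requires excess water of roughly Δθ/S. Labs disagree on how general this is, so check Δθ with paired simulations wherever watering is intermittent.

Here the fixed tank level drives uninterrupted, nearly steady flow. Actual and assumed schedules coincide, making Δθ, and hence Δθ/S, essentially zero. Fit a constant rate with measured rain included, and multiply by the season's length.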